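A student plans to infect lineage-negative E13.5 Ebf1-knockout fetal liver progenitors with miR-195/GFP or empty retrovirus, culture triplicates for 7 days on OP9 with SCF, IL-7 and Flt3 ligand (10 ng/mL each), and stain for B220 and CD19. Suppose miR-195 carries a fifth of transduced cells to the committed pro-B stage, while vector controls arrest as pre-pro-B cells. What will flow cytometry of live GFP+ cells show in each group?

The two stages are distinguished by CD19. Pre-pro-B cells express B220 without CD19, while committed pro-B cells express both. Ebf1-deficient progenitors can grow on OP9 with these cytokines, but normally fail to activate Pax5 and the B-lineage programme.

One concern is whether rescued cells could display CD19 without EBF1, which contributes to its expression. However, Cd19 is principally a Pax5 target, and commitment itself depends on Pax5. For the stain to miss the rescue, cells would have to commit without switching on one of Pax5's most dependable targets, which is unlikely. Some OP9 lines also express GFP and could dilute the percentage, but their large size and lack of CD45 make them easy to exclude.

Among live GFP+ haematopoietic cells, expect the vector group to be mainly B220+ CD19−, with essentially no CD19+ events and possibly some B220-low or negative progenitors. The miR-195 group should show a distinct B220+ CD19+ population of about 20%, with most of the remainder still B220+ CD19−. B220 alone will do little to separate the groups, so the double-positive fraction is the figure to compare.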